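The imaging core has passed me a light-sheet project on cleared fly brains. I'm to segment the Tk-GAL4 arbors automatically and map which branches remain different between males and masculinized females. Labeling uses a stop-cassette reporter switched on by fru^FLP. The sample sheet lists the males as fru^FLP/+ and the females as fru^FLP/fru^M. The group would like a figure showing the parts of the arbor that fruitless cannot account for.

A quick difference map would label every missing branch as independent of fru, when the allele pairs could be responsible. The fru^FLP knock-in is hypomorphic, so even my reference males are not wild type.

Nor can I call the females fully transformed just because they carry fru^M. That single copy specifies these neurons completely opposite fru^4-40 and incompletely opposite a normal allele. I can't equate fru^FLP with either partner. Measuring volume doesn't escape this, since absent cells contribute no arbor.

I'll request new flies labeled through Otd-nls:FLPo, with the deficiency bred into the reporter stock. The main map will compare fru^M/fru^4-40 females with males of that same genotype. I also want +/+ and +/fru^4-40 males and ordinary females. Existing samples and any fru^M/+ females get separate panels.

Before segmenting, I'll verify identity by FruM staining and projections, and count somata by eye so that thresholding doesn't erase faint ones. Then I'll register to a standard brain and compare the main projection volumes by full genotype.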